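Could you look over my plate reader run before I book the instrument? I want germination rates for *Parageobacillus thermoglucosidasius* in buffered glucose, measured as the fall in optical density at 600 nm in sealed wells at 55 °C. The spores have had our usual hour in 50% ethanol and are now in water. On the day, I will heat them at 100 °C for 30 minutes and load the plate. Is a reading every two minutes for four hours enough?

The interval is reasonable, but drop the 100 °C step. Your ethanol cleanup has already activated the stock. Heating it now is likely to leave no more than one spore in twenty germinating. Optical density falls as spores lose refractility, so you would get almost flat traces however often you read.

Use the existing stock unheated, after four water washes in total. If you prefer heat activation, raise new spores at 55 °C for four days, clean them with water alone, then heat and chill them.

Before collecting kinetics, run an endpoint pilot, since the evidence covers only a few strains in one laboratory. From three separate water-washed harvests, prepare aliquots given nothing, ethanol, heat, or ethanol and then heat. Hold each at 55 °C in plain buffer and in 100 mM glucose. Check 100–150 spores under phase contrast at the start and after four hours to confirm that any optical drop reflects darkening.

Book the full run once a single treatment responds. If the wells stay flat, plate on rich agar before assuming the spores died.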